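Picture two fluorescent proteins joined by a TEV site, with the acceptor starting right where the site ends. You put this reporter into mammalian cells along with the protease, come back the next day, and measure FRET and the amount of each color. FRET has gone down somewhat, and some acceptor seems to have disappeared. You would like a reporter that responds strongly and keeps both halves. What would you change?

Most people would swap the glycine after the cut for methionine, hoping to stabilize the fragment. After all, the in vitro tables allow it. But why did FRET fall only somewhat? Correct each cell's efficiency for bleed-through and direct excitation, and divide by the no-protease value. That is roughly your uncut fraction, and next to a folded domain it can exceed half, even overnight. If it keeps dropping with more protease, the enzyme is already struggling. Add methionine and you may see hardly any cutting.

So leave the glycine alone and give the enzyme room. Put a charged spacer, about ten residues, between site and acceptor. You can get nearly complete cleavage with much less protease, and keep your acceptor too.

We don't know whether charge or distance does the work, and the evidence covers few constructs, so compare yours at the same subsaturating dose. You are finished when modest protease removes nearly all FRET in cell after cell and the calibrated amounts of donor and acceptor remain equal.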